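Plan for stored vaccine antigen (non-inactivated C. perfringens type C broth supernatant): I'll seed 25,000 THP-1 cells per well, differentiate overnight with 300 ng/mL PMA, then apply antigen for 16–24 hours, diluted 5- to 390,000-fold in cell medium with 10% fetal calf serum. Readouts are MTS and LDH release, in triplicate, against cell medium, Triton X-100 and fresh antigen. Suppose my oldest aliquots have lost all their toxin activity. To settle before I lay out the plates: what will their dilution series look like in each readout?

Let's draw the references first. Cell medium gives high MTS and low LDH, while Triton gives the reverse. Fresh antigen should run from damage at the concentrated end back to baseline as we dilute it.

Now we take away the toxin activity and ask whether the leftover broth could hurt the cells. Our top well is 20% spent broth, containing peptides, salts and fermentation acids such as butyrate. To mimic toxin, that would have to kill adherent, largely nondividing cells within a day, in 80% buffered medium with serum. A modest metabolic shift is plausible there, but substantial lysis is unlikely. By 25-fold we have only 4% broth, so it could hardly reproduce a killing curve spanning several dilutions.

Could background fool us? Serum contributes LDH, and broth can add color or reduce a little MTS. Our medium control largely covers the serum, and cell-free wells at the top concentrations would show any small broth offset.

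So we expect two essentially flat lines for fully inactive aliquots. MTS stays near 100% of the medium control, and LDH stays at spontaneous release, near 0% on the medium-to-Triton scale. We may see a small deviation around 5-fold, but only the fresh antigen should give a real dose response.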